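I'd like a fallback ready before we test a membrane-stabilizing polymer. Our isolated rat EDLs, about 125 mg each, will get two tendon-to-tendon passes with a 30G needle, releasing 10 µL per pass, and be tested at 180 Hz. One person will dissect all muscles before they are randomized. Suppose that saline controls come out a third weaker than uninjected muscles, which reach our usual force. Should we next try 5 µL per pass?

Most people would suspect rough dissection, but that wouldn't single out one group when muscles are randomized afterwards.

What your fallback leaves unchanged is the distance that steel travels through tissue. Think of any assembly of long strands, each useless once it is interrupted. The harm from skewering it depends on how many strands lie along the route, and the diameter of the skewer can be a very poor guide.

In the EDL, fibers are slightly oblique and extend less than half the muscle's length, so a full-length track probably disables a great many. That explanation is untested, but halving the volume would most likely halve your dose and leave the weakness in place.

Even two lengthwise 30G passes running only from midbelly to each end cost about 30% of maximal specific force without any fluid, and your longer ones may cost more. Your 20 µL of saline shouldn't measurably deepen it. So add a needle-only group with the same tracks and handling time, and stay at 180 Hz, because low frequencies can make injured muscles look sound. Turn to the solution and its volume only if saline muscles fall well below that group. If the two are close, try a single pass or two shorter ones, checking that force improves and the dose still spreads adequately. Then hold the number, length and direction of passes constant for polymer and vehicle alike.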